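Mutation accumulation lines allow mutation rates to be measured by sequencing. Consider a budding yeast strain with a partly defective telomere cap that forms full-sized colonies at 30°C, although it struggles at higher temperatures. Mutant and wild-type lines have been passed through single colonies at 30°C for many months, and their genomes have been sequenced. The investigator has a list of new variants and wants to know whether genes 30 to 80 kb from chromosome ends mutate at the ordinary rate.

A genome-wide average, even with the last few kilobases treated separately, can hide the answer. Colony size reflects the typical cell. In a minority, resection can leave over 70 kb of hypermutable single-stranded DNA, and those cells can supply most mutations in the region.

Bin variants by distance from the nearest telomere, using boundaries at 30, 60 and 90 kb. In each bin, divide the mutation count by callable bases and by generations summed over lines. Compare with the same wild-type bin, using 95% confidence intervals. Provisionally expect about a fourfold increase at 50 kb, twofold at 70 kb and none by 90 kb. This guide rests on one allele and one arm, so examine arms separately where counts permit.

Sparse counts cannot establish that a region is unaffected. If intervals are wide, delete native CAN1 and measure rates with copies inserted at several distances. Ddc1 foci provide a check for uncapping, and deleting REV3 should remove the excess. The resulting profile shows how far resection reaches in survivors, but does not give the typical tract length.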